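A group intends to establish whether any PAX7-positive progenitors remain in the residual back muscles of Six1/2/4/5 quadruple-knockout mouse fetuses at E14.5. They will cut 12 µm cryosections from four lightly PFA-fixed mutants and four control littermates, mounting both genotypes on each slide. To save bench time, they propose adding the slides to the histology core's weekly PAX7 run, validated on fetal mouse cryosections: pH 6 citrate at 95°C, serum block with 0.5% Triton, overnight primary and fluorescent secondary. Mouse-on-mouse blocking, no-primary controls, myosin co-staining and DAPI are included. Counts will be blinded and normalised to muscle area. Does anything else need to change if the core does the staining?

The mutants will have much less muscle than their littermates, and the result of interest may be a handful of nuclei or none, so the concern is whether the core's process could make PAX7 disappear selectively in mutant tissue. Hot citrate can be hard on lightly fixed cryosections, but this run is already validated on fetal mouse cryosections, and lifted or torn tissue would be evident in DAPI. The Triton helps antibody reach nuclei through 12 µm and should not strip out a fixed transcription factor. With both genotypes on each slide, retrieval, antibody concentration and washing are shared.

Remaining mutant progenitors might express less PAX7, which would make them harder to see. Would any control reveal that? The littermates show only that normal amounts of PAX7 are detected, and the no-primary sections show only background. Since Six proteins regulate myogenic genes, weaker expression is a credible result of this knockout. Every control could pass while surviving progenitors were scored as absent.

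Whether they really fall below the threshold cannot be settled by reasoning. There is experimental evidence, though it is thin, that citrate retrieval can leave these mutants blank while littermates stain well, and that acetone treatment can uncover a small remaining population. Why it helps is unknown. The empirical recipe is ten minutes in acetone at −20°C and ten minutes of air-drying before blocking.

The group should hold the main slides back and first compare citrate alone, acetone alone and both on adjacent sections of mutant back muscle, each with a no-primary control. The core should then stain both genotypes with whichever gives the clearest specific nuclear signal in the mutant. If all three are blank, they should report that no PAX7-positive cells were detected under those conditions, without claiming that progenitors are absent.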